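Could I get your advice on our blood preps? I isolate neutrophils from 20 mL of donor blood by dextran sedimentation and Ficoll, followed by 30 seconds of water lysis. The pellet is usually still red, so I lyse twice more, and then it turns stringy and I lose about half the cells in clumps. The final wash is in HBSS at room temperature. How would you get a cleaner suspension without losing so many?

The strings are DNA from damaged neutrophils, most likely from three rounds of water lysis. I'd carry fewer red cells into that step and lyse once, or twice at most.

Mix the blood 1:1 with 3% dextran 500 in saline, let it stand for 20 to 30 minutes at room temperature, and take the upper layer, leaving a few millimetres above the red cells. After Ficoll, remove all the supernatant and flick the pellet completely loose before adding water. A packed pellet shields red cells, which may be why your first lysis fails.

Add 10 mL of ice-cold water, swirl for 30 seconds, then immediately add 10 mL of 1.8% NaCl, measured out beforehand. Using 0.2% followed by 1.6% NaCl is gentler. Spin at 250 g for five minutes at 4°C, and accept a faintly pink pellet unless haemoglobin disturbs your assay.

Check that your HBSS is free of calcium and magnesium, which promote clumping. Use it cold with 0.5% low-endotoxin albumin, keep cells at or below 5 million per mL, and restore divalents just before the assay.

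If red cells persist, try ammonium chloride lysis for five to ten minutes instead, or magnetic negative selection when minimal activation justifies the cost. Remove remaining clumps with a 70 µm strainer, since pipetting them apart kills more cells.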